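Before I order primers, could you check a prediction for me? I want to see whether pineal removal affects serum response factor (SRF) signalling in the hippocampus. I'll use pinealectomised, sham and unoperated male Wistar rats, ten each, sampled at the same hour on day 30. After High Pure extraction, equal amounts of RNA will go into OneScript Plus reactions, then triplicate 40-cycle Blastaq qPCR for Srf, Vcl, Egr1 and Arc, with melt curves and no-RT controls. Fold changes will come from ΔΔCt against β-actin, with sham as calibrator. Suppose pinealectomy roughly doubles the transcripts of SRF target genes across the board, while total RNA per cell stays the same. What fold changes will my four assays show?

I'll start with which genes SRF controls. Vcl, Egr1 and Arc are targets, and Srf regulates its own promoter, so all four transcripts should double. With equal RNA input and unchanged total RNA per cell, each should cross threshold about one cycle earlier.

Next I need β-actin to stay still. A lingering effect of surgery worries me little, since thirty days have passed and the sham calibrator shares it. But Actb is itself a classic SRF target, with CArG elements controlling its transcription. If SRF targets double across the board, it doubles too, and its Ct also falls by one cycle. That is enough to cancel the whole effect. Even a 1.5-fold rise in Actb would shrink a true doubling to about 1.3-fold, and neither melt curves nor no-RT controls would flag it.

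I therefore expect all four assays to read about 1-fold against sham, as will the unoperated group, falsely suggesting that nothing happened. Before ordering, I would replace β-actin with two or three references outside the SRF programme, such as Hprt1, Ppia and Sdha, and check that their raw Cts are stable across groups at equal input. Against those, your four genes should read about 2-fold, as should Actb if you keep it as a fifth target.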